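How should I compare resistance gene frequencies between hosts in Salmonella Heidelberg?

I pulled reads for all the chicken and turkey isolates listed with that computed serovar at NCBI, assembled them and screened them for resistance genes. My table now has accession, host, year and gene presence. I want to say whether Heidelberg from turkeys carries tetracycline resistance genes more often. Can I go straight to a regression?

First establish which rows are Heidelberg by running SeqSero2 yourself. NCBI's stored answer can differ from a local run of the same program, and the differences can point mostly to one relative. If that relative favours one host and carries different genes, your regression will attribute its traits to Heidelberg. Allow for a few percent of conflicting labels, although the evidence is thin and only your rerun will give your rate.

1. Alongside SeqSero2, run bettercallsal on all reads and SISTR on all assemblies. Keep the NCBI name and SISTR's antigen, core genome MLST (cgMLST) and overall results apart.
2. Compute matches divided by isolates compared for each pair of columns. List disagreements by the other serovar and the antigen involved. Partial formulas get a separate count.
3. Hold back samples with multiple bettercallsal serovars plus SISTR quality warnings. They are probably mixed, and SeqSero2 may have combined different strains' antigens.
4. Fetch references for every competing serovar, with laboratory confirmation where available.
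5. Put those references, your disputed isolates and undisputed Heidelberg into a tree of the relevant locus: fliC or fljB for flagellar conflicts, or rfb for O conflicts.
6. Make one clustering from cgMLST allele profiles and another from pangenome gene content.
7. Drop or rename groups for which local typing, the tree and the clustering agree on another identity. Do so even if SISTR's cgMLST label still says Heidelberg. That label only names the closest reference and can hide a flagellin difference, as can seven-gene MLST.
8. Flag groups as unresolved if genome similarity is the only reason to rename them. They could be distant lineages of true Heidelberg, or matches to a mislabelled reference.

Now fit your regression with and without the unresolved groups, and get representatives tested with antisera if you can. Describe agreement between tools as concordance, since bettercallsal shares the database's labels. Also mention that your search missed any Heidelberg stored under another name.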